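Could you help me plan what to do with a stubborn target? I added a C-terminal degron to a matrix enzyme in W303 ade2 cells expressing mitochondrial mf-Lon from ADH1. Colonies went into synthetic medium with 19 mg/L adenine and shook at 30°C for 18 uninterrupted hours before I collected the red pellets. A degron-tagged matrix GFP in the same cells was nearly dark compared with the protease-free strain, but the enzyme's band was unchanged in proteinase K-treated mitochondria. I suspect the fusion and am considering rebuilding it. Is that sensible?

Yes, the fusion is the right place to look. Apparent failure in ade2 yeast can come from harvesting while adenine is plentiful and growth is rapid, when mf-Lon degrades very little. Your cells spent 18 hours in medium that began with 19 mg/L adenine, turned red and lost their reporter. Degradation was already under way, so keep your culture conditions and troubleshoot the construct as usual.

1. **Verify the allele.** Sequence across the junction and the entire tag. A retained stop codon or a frameshift would leave the enzyme without a usable degron.
2. **Look for an untagged copy.** Run PCR with primers flanking the locus, and check the strain's history for a covering plasmid. Protein from an unmodified gene would escape degradation.
3. **Validate the band.** Use a deletion strain, if viable, or an independent antibody to establish its identity. Run a dilution series as well, since a saturated signal can hide a real decrease.
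4. **Check that the mature protein retains the tag.** Compare its migration with that of the untagged enzyme in protease-free cells. If the difference is too small to resolve, mass spectrometry may help.
5. **Rebuild according to what you find.** Correct any cloning error first. If the allele is sound, the terminus may be buried in the folded protein or in a complex. A longer flexible linker, or the GFP-degron module from your working reporter, is reasonable to try, although neither is guaranteed to help. Confirm that the new fusion reaches mitochondria and still functions.
6. **Repeat your existing assay.** Test independent transformants beside protease-free and degron-free controls collected at the same time. Normalize the enzyme band to an untagged matrix protein, and retain the GFP reporter as your positive control.

If a verified, redesigned fusion still persists while the reporter disappears, treat the enzyme as a poor substrate and try another approach, such as a repressible promoter.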